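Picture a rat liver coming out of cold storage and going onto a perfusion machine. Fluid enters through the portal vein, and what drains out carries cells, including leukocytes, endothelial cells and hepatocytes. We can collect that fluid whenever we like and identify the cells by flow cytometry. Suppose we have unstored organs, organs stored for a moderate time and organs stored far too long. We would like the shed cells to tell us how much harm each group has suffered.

Most of you would collect the very first fluid, reasoning that it carries everything storage has loosened. For moderate injury, you would indeed find plenty of hepatocytes. But after severe injury, their share can be around eight times smaller, and you would call your worst organs nearly healthy.

Those organs deliver their intact hepatocytes later. Perhaps the cells that came loose in storage have already disintegrated, or perhaps damaged cells take hours of flow to detach. We do not know. Either way, you need a sample that gathers cells over the whole run.

So, working at 21 °C, set aside the first 100 ml and let about 400 ml circulate for three hours. Hold the time and pressure limits constant across organs. At the end, mix the perfusate and collect it before you flush with anything fresh. If you remember one step, make it that one. A last flush gives the right order too, but the groups sit closer together.

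Within the hour, spin the cells down at 200 g and stain them. Select whole cells with nuclei. Among these, your presumed hepatocytes carry ASGR1 and lack both CD45, which marks leukocytes, and SE1, which marks endothelium. Divide hepatocytes by all nucleated cells and multiply by one hundred. Write down the raw numbers too, because the denominator gets smaller as injury worsens.

Then ask whether the physiology agrees. A larger share should go with more aspartate aminotransferase, less bile and less oxygen consumption. And if an opening sample is rich in that enzyme and potassium but poor in hepatocytes, suspect serious damage.

All this rests on limited evidence in rats. It ranks groups, and it cannot tell you whether a particular liver would survive transplantation. For human organs, warm ischemia or another temperature, compare early, accumulated and final samples across known degrees of injury before trusting any of them.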